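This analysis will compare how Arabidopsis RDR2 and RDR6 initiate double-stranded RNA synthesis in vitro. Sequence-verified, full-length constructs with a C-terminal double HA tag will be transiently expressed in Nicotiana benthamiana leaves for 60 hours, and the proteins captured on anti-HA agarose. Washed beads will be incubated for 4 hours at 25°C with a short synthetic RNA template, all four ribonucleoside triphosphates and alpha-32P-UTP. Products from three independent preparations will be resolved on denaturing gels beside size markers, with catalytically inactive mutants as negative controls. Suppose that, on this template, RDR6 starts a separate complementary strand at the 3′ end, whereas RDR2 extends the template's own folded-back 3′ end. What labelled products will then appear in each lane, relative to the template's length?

The gel detects RNA that has incorporated labelled UMP, so unreacted template is invisible. A separately initiated strand leaves its template on denaturation, whereas an extension of the folded-back end remains covalently attached.

The HA tag could impair either enzyme, but it would have to abolish activity or switch initiation mode to alter this pattern. A small terminal tag is unlikely to do either, and lower activity would merely weaken the bands.

Label could also enter through addition of a few untemplated nucleotides, giving a near-template-length band even without copying. Activity from co-purifying plant enzymes should appear in the inactive-mutant lanes, while tailing by the polymerases themselves would not. However, tailing adds few labels per molecule compared with copying and is unlikely to mimic a near-doubling in length. Thorough denaturation matters because a long hairpin can refold and run anomalously fast.

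The RDR6 lane should therefore show a labelled product at about template length. The RDR2 lane should show a longer product approaching twice template length, falling short by the nucleotides used in the initial fold-back stem and loop. Weaker bands from incomplete synthesis may lie below each main product, and the inactive-mutant lanes should lack both products.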